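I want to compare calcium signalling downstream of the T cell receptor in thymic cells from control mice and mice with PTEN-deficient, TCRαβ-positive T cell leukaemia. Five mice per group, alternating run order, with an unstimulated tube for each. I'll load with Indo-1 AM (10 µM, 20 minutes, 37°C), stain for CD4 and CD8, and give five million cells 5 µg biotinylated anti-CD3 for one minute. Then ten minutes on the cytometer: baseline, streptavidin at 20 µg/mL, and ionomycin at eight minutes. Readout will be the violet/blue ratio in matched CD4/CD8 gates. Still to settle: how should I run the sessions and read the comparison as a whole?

Crosslinking assays developed on normal lymphocytes assume adequate dye loading and accessible surface CD3. Leukaemic blasts are larger and may load differently, but the Indo-1 ratio largely cancels this, and ionomycin would expose a serious loading failure.

These tumours are TCRαβ-positive, so the receptor is available. Its density could differ within matched gates, since normal double-positive thymocytes mostly carry less than single-positive cells. Staining CD3 on a separate aliquot will show whether a response difference tracks receptor abundance. This affects the explanation without invalidating the comparison.

The plan can proceed. Pair a control and a leukaemic mouse in each session, stagger loading to equalise waits, and keep instrument settings fixed. Run prewarmed cells at 37°C in calcium-containing, biotin-free buffer, adding streptavidin at a fixed time, such as one minute. Within live, matched gates, compare baseline, peak rise, time to peak, responding fraction and area before ionomycin, using the unstimulated tube to assess drift. A blunted response with preserved ionomycin response and comparable CD3 indicates weaker receptor-to-calcium coupling, while a larger response indicates the reverse. Either describes the leukaemic cells, without separating PTEN loss from transformation.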